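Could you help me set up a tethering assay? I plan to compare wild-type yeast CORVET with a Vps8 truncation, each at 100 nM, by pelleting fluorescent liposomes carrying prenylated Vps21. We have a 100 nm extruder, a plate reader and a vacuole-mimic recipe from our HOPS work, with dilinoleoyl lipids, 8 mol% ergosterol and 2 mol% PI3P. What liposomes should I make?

Before you reach for that recipe, notice that its amounts were settled with a different responder. A level that is ample for one system can fall below the threshold of another, which then gives background readings despite being fully capable. People who count tumour cells in blood meet this when a stain validated on bright cells misses most of the dim ones.

Your borrowed level is the PI3P. HOPS tolerates many lipid compositions, but CORVET doesn't. At 2 mol%, even your wild type is likely to tether poorly, leaving little activity for the truncation to lose. You might decide that both preparations were dead.

Yeast CORVET is known to need about 10 mol% PI3P for efficient tethering, so take the extra out of the PC. In mol%, mix 37.6 PC, 18 PE, 4.4 PS and 2 PA, all dilinoleoyl, with 18 soy PI, 10 long-chain PI3P, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE. Run buffer-only and Rab-free controls beside both proteins. Keep every ingredient, because plain dilinoleoyl PC/PE fails even with high PI3P.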